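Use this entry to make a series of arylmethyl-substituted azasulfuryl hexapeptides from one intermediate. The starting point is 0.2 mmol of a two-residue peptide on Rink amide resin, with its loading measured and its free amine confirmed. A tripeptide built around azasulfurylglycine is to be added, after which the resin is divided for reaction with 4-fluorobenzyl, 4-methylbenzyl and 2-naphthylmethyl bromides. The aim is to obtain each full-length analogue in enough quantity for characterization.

The customary route is to activate the tripeptide acid directly and trust a negative Kaiser test. Here that can leave most chains two residues short. While the sulfonyl-bound hydrazide nitrogen bears hydrogen, the activated fragment can split and donate just its N-terminal residue, which consumes the amine equally well. Leaving out base is no remedy, because DIC alone can cause cyclization.

Perform these steps at room temperature except where indicated.

1. Build the fragment as its N-terminal Alloc, tert-butyl ester derivative. Alloc withstands both piperidine and alkylation.
2. **Block the sulfonyl-bound hydrazide nitrogen, since this is what keeps the fragment whole.** Stir with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane, first at 0 °C for 1 hour and then at room temperature for 18 hours. Chromatography returns roughly 70%. Avoid allyl and phenylsulfonylethyl protection, which can resist removal.
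3. Unmask the acid with 1:1 TFA/dichloromethane for 1.5 hours.
4. Shake the resin for 18 hours in DMF with 0.25 mmol each of acid, DIC and HOBt. Cap with acetic anhydride now, while the nitrogen is covered.
5. Examine a test cleavage by LC-MS, because the method rests on a single peptide family. Deletion product keeps Alloc and falls below the unsubstituted target by 94 Da plus the fragment's C-terminal residue mass.
6. Open the alkylation site with 20% piperidine in DMF, twice for 30 minutes.
7. Give each portion its bromide and 40% aqueous tetraethylammonium hydroxide (3 equivalents each) in DMF for 18 hours. Expect half to three quarters to be monoalkylated. Compare unalkylated and dialkylated LC-MS peaks before repeating, since further treatment can overalkylate.
8. Detach Alloc with Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7 equivalents) in 3:2 dichloromethane/DMF, twice for 2 hours. Wash with 0.5% sodium diethyldithiocarbamate so that the last residue couples properly.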